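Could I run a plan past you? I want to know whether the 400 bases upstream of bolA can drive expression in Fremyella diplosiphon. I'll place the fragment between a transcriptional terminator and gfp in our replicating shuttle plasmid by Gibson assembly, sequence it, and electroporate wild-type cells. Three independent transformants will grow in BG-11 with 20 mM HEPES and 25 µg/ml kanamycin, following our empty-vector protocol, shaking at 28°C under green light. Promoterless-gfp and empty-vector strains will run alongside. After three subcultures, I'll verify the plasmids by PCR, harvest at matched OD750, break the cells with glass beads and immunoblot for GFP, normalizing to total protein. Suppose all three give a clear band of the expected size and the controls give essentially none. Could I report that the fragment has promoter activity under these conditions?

A GFP band demonstrates promoter activity only if the transcription behind it starts within the inserted fragment. The obvious alternative is read-through from the kanamycin resistance gene or another plasmid promoter. The upstream terminator limits this, and the promoterless construct reveals whatever leakage remains, so an essentially blank control makes that explanation unlikely. An assembly junction could in principle create a promoter, but Gibson assembly need not add any sequence, and the construct will be sequenced.

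The organism raises other possibilities. Fremyella contains abundant fluorescent phycobiliproteins, with phycoerythrin prominent under green light, and these could complicate a fluorescence measurement. Immunoblotting instead identifies GFP by antibody recognition and size, and any pigment signal or cross-reacting protein should also appear in the controls. Light colour can alter both bolA expression and the pigment contribution to total protein, but all strains share the same illumination. Even if green light lowers expression, that would threaten detection without undermining a clear positive. Likewise, filament shape makes OD750 an imperfect measure of biomass, but hardly enough to produce an all-or-none difference after protein normalization.

Plasmid loss or rearrangement during subculture is addressed by continued selection, PCR and agreement among three transformants. The buffered medium and kanamycin dose already support the empty-vector strain, so there is no particular reason to expect growth to fail. A replicating plasmid may differ from the chromosome in copy number and supercoiling, and 400 bases may omit distant regulatory sites. The fragment might also contribute a ribosome binding site, although improved translation would still require a transcript arising beyond the terminator. These points limit statements about native strength, regulation or the exact start site, none of which is being claimed.

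The risk of a misleading positive appears low, and the work should go ahead as planned. Given the stated result, it can be reported with high confidence that the fragment has promoter activity in this plasmid reporter in F. diplosiphon under the conditions tested.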